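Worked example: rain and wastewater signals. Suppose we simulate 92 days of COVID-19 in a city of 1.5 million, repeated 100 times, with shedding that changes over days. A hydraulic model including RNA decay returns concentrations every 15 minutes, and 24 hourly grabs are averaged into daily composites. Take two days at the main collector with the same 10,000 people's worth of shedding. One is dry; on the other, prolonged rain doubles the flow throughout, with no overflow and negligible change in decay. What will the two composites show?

Concentration is the RNA load arriving per unit time divided by the flow. Both days have the same shedding, nothing escapes by overflow and decay is effectively unchanged, so the same load is carried in twice the water.

Hourly grabs could miss brief peaks, and faster wet-weather transport could shift those peaks relative to the sampling times, so the sampling errors need not cancel exactly. However, contributions from 10,000 people are spread over many travel times and smoothed before reaching the main collector. Hiding a twofold dilution would require a large share of the daily load to pass in narrow pulses caught on only one day. An error of roughly a few percent is much more plausible. Equal-volume grabs also differ from a flow-weighted composite, but because flow doubles throughout, that weighting bias is nearly the same on both days.

The rainy-day composite will therefore show about half the dry-day concentration, a fall of about 0.3 log10 units. Read without flow data, it would suggest 5,000 people's worth of shedding instead of 10,000. Multiplying each composite by its day's flow volume will recover approximately equal loads.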